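What does a positive stain actually guarantee? I've been reading that motor nerve endings attacked by antibody and complement can stain well even after their filament skeleton has crumbled. The debris keeps the signal, so brightness alone makes them seem preserved.

Then there are dyes that mark dead cells in live tissue. Once sections are wetted, these can spread to every nucleus, probably because all the cells are permeable by then, and death is overcounted. Both stains persist through an event that changes their meaning.

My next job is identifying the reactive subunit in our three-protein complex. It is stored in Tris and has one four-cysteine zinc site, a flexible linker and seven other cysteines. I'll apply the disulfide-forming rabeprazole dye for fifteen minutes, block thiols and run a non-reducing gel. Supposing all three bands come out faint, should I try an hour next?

That would widen the gap between the reaction and my view of it, and such gaps let labels outlast their original setting. My modified site can lose zinc and come apart, rather like the filaments. Its liberated cysteines, and any exposed ones nearby, can then release the probe or spread it like the nuclear dye. An hour could make things worse, and I might dismiss a selective probe as feeble and promiscuous.

Closer inspection rescues the nerve experiment, but no inspection of a band reveals where its label began. I need N-ethylmaleimide in the tube before the probe, capping free thiols while the zinc keeps its own ligands mostly available for labelling. I'll compare 0, 1, 10 and 50 mM for ten minutes, leave it in, and shorten labelling to 2.5 minutes at 1 µM, followed immediately by sample buffer. I'll keep the lowest concentration that gives sharp, selective labelling.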